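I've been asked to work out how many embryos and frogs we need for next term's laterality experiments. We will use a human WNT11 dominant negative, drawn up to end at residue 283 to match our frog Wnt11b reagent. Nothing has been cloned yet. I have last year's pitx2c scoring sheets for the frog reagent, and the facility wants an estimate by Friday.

Those sheets could leave me underpowered, because a matching endpoint doesn't ensure matching potency. Human WNT11 inhibits better when stopped at 271, although equivalent shortening weakens the frog protein. Few endpoints have been tested, and no dependable conversion factor exists.

I'll first pilot 283, 271 and a neighbor, all without added tails, at equal mRNA doses beside full-length and frog controls. I'll select for normalized protein abundance and increased absent pitx2c after dorsal injection, counting bilateral expression separately as likely overactivation. The winner's own rates will set our numbers, so Friday's estimate is provisional.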